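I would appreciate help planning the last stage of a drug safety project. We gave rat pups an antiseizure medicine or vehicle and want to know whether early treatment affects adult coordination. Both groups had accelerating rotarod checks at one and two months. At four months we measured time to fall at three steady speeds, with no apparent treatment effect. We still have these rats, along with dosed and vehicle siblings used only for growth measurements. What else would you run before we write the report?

Test the siblings. Your monitoring sessions doubled as lessons, and treated rats may have learned their way around an impairment, even at the fastest setting. Vehicle rats had the same lessons but may have had less to gain.

1. Audit the number and timing of motor trials for every rat, confirming that the siblings have had none.
2. Give the siblings the steady-speed protocol without accelerating practice, as close to four months as possible. This is the comparison that matters most.
3. Should they be unavailable, put the original rats on a rod that rapidly switches direction. Repeat the steady speeds alongside it to detect any decline with age.
4. Review males, females and successive trials before combining them.
5. Read a deficit limited to beginners or the unfamiliar task as suggestive of compensation. Cohort differences or task difficulty could also contribute. Normal results there support unaffected coordination.

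The basis for this precaution is narrow and comes from mouse genetics, so your own check matters. Without it, the report should read: "Treatment had no detectable effect in previously trained rats; practice may have concealed an impairment."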